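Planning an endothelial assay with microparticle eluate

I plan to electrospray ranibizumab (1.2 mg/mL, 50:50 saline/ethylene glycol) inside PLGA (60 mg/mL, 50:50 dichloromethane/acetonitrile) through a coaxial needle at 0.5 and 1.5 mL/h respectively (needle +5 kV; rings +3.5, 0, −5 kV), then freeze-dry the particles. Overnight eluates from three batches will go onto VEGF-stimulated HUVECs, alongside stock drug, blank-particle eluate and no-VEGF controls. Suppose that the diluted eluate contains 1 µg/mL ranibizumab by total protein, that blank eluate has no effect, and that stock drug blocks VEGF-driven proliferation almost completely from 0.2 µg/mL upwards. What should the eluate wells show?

The outcome depends on how much of the eluted protein still binds VEGF. At 1 µg/mL, the eluate contains five times a concentration of stock drug that gives almost complete blockade. More than about 80% of the protein would therefore have to be inactive before the wells could show appreciably weaker inhibition.

The kilovolt potentials might seem capable of unfolding the Fab. However, the saline core conducts, so charge collects at the liquid surface and most of the voltage drops across the surrounding air. Even a few kilovolts per millimetre amounts to only tens of millivolts across a protein molecule, and the field inside the liquid is much weaker. Currents are also tiny, leaving little scope for heating or electrolysis. Electrical damage is very unlikely to approach the required loss.

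Contact with dichloromethane and acetonitrile, followed by freeze-drying, is a more credible source of unfolding and aggregation, and a total protein assay would count damaged molecules too. Some loss is plausible, but the coaxial arrangement keeps solvent contact brief and avoids the vigorous mixing of an emulsion process. A disulphide-stabilised Fab is also fairly robust, and overnight elution favours soluble protein while allowing little time for acidic PLGA degradation products to accumulate. Even if half were inactivated, 0.5 µg/mL would remain active. The inactive blank eluate also argues against residual solvent or glycol mimicking inhibition.

Eluates from all three batches should therefore block VEGF-driven proliferation almost completely, giving values close to the stock-drug and no-VEGF wells, while blank-eluate wells proliferate as with VEGF alone. This would show that active drug is released, although a saturating dose cannot distinguish full activity from roughly 20% retention. Measuring that fraction would require titrating eluate and stock side by side below 0.2 µg/mL.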